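# Interpreting SBP measurements in leaves

In cassava and maize leaves, much of the sedoheptulose 1,7-bisphosphate (SBP) measured by LC-MS/MS can stay unlabelled in ¹³CO₂ while other Calvin–Benson cycle intermediates label heavily. In cassava, about half can remain unlabelled after an hour. Using the total then overstates the active pool and its ratio to sedoheptulose 7-phosphate (S7P), exaggerating any apparent restriction at SBPase.

The cause is unknown. Possibilities include an SBP pool outside CO₂ fixation or another compound with matching retention, mass and fragmentation. In any pathway, a signal that stays largely unlabelled while its precursors and product label heavily cannot all be a rapidly cycling intermediate. Calibration standards cannot reveal this, and normalisation cannot remove it.

Arabidopsis and tobacco appear unaffected. The unlabelled fraction may depend on species and analytical method, so do not borrow a correction factor or assume that it cancels between groups. For unfamiliar leaves, take step 1 by default. Continue when a conclusion rests on SBP or SBP:S7P, which justifies the cost of labelled gas and a quenching chamber.

1. Run profile analyses with and without SBP, and rely on conclusions that survive both. This shows which results are independent of SBP and costs almost nothing, although omitting it loses information about SBPase.

2. Check labelling in about three leaves per group at growth light and temperature. Supply humidified 79% N₂, 21% O₂ and 420 ppm CO₂, switching to ¹³CO₂ after 1 minute. Freeze-clamp in the light at 30 and 60 minutes. Compare SBP, S7P and ribulose 1,5-bisphosphate isotopologues against unlabelled controls. If everything labels poorly, check gas delivery and photosynthesis, then repeat.

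3. If only SBP retains a large unlabelled fraction, omit it or estimate its active amount in each group. The first estimate to try is an active fraction of f ≈ 1 − m₀, where m₀ is the fully unlabelled fraction once labelling plateaus. Report (SBP × f_SBP)/(S7P × f_S7P) beside the raw ratio. This correction is not established, and it assumes that one pool turns over completely while the rest stays unlabelled.

Total amounts remain reasonable for the other cycle intermediates in cassava and maize. Broad separations of species by whole profile can hold with or without SBP, and ordinary calibration suffices for purified SBPase assays with authentic substrate.

If SBP labels like its neighbours, use its total. If it does not, omit it or report the active estimate beside the total. Without labelling data, mark any conclusion that depends on SBP as unvalidated.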